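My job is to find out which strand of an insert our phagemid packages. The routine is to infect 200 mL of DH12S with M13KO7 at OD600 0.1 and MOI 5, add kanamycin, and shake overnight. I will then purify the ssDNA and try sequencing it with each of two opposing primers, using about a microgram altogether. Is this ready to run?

I notice that few cells get treated and most growth comes later. If descendants produce poorly, such a culture delivers less than its final density suggests. With DH12S and M13KO7, yield can follow the initial infected count, so infection at 0.1 can give several times less than at 0.6. Fading over divisions might explain it. Labs differ, and I would check both densities on a gel if quantity were the goal.

But the orientation of the f1 origin decides which strand is packaged, however few particles emerge. A good flask gives hundreds of micrograms, so even a several-fold loss leaves far more than I need.

The lower yield from early infection therefore can't change my answer. I'll infect at 0.1 as written, shake overnight, and identify the strand from the primer that reads.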